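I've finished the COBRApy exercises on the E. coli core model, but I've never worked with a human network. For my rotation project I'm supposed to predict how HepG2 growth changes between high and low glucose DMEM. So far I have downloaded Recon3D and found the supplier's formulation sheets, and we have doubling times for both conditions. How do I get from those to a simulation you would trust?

I would repair Recon3D's lipid synthesis, build one model with two sets of uptake limits, calibrate it on high glucose, and keep the low glucose doubling time as the test. Version 3.01 cannot make the generic acyl groups its phospholipids need, so it won't grow on DMEM once the triglyceride sink is closed.

1. Load Recon3D and select the full biomass reaction, since the default objective may be maintenance.
2. Add a reversible cytosolic reaction converting one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA (an assumed ratio) into 4 Rtotal-CoA. Make that interconvertible with Rtotal2-CoA and Rtotal3-CoA.
3. Close all uptakes, sinks and demands, then confirm that it cannot make ATP or carbon from nothing.
4. Reopen the DMEM ingredients, oxygen, water and ions, adding small, documented amounts of serum nutrients if needed. Confirm that it makes all four acyl-CoAs and grows, minding the octadecadienoyl isomer, since human cells cannot synthesise linoleate.
5. Convert concentrations to limits in mmol/gDW/h by dividing the amount supplied by average cell dry weight and hours between feeds. Glucose is usually 25 versus 5.5 mM, but check that pyruvate matches.
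6. Include ATP maintenance and calibrate against growth, which is ln(2) divided by doubling time. Then change only glucose.
7. Run parsimonious FBA and flux variability analysis, and vary uncertain bounds twofold to see whether the conclusion holds.

Formulations only give ceilings on uptake and can exaggerate glucose dependence, so measure glucose and lactate in spent medium if you can, or borrow published HepG2 rates. I would trust a model that matches both growth and lactate secretion. Little difference in growth may be correct, as 5.5 mM is physiological and may only become limiting as it runs down.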